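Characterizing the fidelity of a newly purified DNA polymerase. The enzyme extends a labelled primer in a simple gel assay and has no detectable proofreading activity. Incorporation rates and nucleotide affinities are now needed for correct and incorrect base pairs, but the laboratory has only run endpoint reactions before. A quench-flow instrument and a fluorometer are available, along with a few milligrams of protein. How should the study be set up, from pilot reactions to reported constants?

Use single-turnover kinetics to measure the maximum incorporation rate (kpol) and half-saturating nucleotide concentration (K½), with the quench-flow for correct pairs and hand quenching for most mismatches. Measure affinity separately. A few milligrams is ample.

Anneal a 5′-labelled primer of about 20 nucleotides to four templates differing only at the templating base, choosing the next base to prevent a second addition. Start with the buffer that already works, or 50 mM Tris pH 7.5, 50 mM NaCl, 1 mM DTT, 0.1 mg/mL BSA and 5 mM MgCl2, at a fixed temperature. Check dNTP concentrations by absorbance and add equimolar extra magnesium, since nucleotides chelate it.

Pilot all sixteen pairings with 200 nM enzyme, 20 nM DNA and 100 µM dNTP, sampling at 10 seconds and 1, 10 and 60 minutes into formamide/EDTA. Anything half finished within about 20 seconds needs the quench-flow, with 0.3 M EDTA as quench. Next, look for a burst with DNA in excess, then titrate DNA to obtain the active fraction and DNA affinity. With or without a burst, confirm saturation by showing that doubling the enzyme leaves the single-turnover rate unchanged.

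Collect eight to ten time points at each of eight dNTP concentrations, initially 1 to 500 µM for correct pairs and 25 µM to 3 mM for mismatches. These are final concentrations, so load the syringes at double strength. Fit the fraction extended to an exponential, then the rates to a hyperbola. Complete one templating base first, and use fresh, high-purity dNTPs, because traces of the correct nucleotide can mimic misincorporation.

Report kpol, K½ and kpol/K½ with errors from three independent experiments, along with sequences and conditions. Discrimination is the correct kpol/K½ divided by the incorrect one. If a curve never saturates, report only the efficiency from its initial slope. Steady-state kcat/Km measurements also give discrimination if you cannot saturate the DNA.

Neither Km nor K½ is necessarily an affinity. Correct incorporation can outrun nucleotide release, and even in slow reactions a clean hyperbola can hide another nucleotide-dependent step.

Use the fluorometer for DNA binding by anisotropy, and for nucleotide Kd if a reporter such as template 2-aminopurine responds. Titrate dNTP into enzyme bound to dideoxy-terminated DNA, starting far below K½ and correcting for dilution and inner-filter absorption. The missing hydroxyl can alter binding, so state the primer used. Mismatches may give no signal, in which case report K½ alone.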